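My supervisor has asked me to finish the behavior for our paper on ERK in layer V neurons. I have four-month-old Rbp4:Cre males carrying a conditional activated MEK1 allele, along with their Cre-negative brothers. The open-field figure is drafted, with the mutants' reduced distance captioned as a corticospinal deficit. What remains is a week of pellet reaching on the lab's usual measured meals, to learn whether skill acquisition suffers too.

Rbp4:Cre paired with a growth-promoting allele catches my eye, because that driver hits the liver too. These males probably have enlarged livers, and our usual measured meals could kill them.

I'll leave both genotypes' hoppers full, emptying them only two hours before each day's five-minute reaching test, or up to four if healthy animals won't participate. I'll examine them daily, abandoning fasts and consulting the vet if they look unwell.

The caption becomes "lower spontaneous activity, possibly from liver pathology." That link remains unconfirmed, but I can't implicate layer V without brain-only activation.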